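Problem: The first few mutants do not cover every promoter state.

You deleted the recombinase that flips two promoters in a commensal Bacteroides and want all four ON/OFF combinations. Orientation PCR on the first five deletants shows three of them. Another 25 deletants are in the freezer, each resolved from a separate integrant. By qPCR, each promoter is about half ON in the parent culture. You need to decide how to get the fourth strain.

Remedy: Type the remaining deletants. Screening becomes impractical when the parent strongly favors certain orientations, or when the mutants all descend from one integrant, because deletion freezes the existing state. That calls for temporarily restoring the recombinase from a curable plasmid. Your parent is balanced and your mutants arose independently, so the gap is ordinary sampling. If the promoters flip independently, the chance that 25 more clones all miss the fourth combination is 0.75^25, below 0.1%. Restreak the matches and confirm that each promoter keeps a single orientation after passage.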